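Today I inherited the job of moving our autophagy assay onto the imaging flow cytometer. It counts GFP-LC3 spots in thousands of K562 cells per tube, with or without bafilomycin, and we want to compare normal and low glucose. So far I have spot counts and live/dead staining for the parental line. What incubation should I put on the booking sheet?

Thousands of live cells won't reveal whether their extra spots require autophagy. I'll time bafilomycin against vehicle in both media, including an autophagy-null line with the same reporter. Once lysosomes are impaired and parental cells reproducibly gain spots, I've waited long enough. Once the drug shifts the null's count from its own vehicle value, I've waited too long. I'll book one time between those points for both media, even if inhibition is incomplete, and recheck the null at exactly that time. Without such a gap, I need another dose or inhibitor.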